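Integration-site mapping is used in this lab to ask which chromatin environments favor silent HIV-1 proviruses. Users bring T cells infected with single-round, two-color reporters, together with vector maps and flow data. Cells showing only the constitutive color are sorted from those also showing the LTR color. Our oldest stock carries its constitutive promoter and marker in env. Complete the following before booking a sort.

1. Select a vector with that cassette after the second tat/rev coding exons, forfeiting Nef. Between the exons, it can leave proviruses short of Tat and Rev, silencing them even in favorable chromatin and blurring site associations.
2. Titrate, and match total marker-positive percentages across the vectors being compared. Larger doses reduce the latent fraction, changing which integrations enter each gate.
3. Confirm tat/rev expression by RT-qPCR, using gag for normalization and the transfected parent as reference. The defect is not reported consistently, so each vector needs its own check.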